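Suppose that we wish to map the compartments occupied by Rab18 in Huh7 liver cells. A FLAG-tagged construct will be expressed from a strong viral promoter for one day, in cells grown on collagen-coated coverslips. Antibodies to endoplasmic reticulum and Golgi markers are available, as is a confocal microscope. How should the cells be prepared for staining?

The target belongs to a class of proteins that visit membranes from a soluble reserve, and it will be made in unusual quantity. When supply exceeds what the membranes can recruit, the reserve grows. A preparation that preserves everything then shows chiefly the reserve, and permeabilizing after crosslinking cannot remove it. Rab18 might therefore appear less membrane-associated than it is, and a faintly labelled compartment might be missed.

Its relative Rab12 illustrates the risk. Overexpressed in HeLa cells, with a tag at either terminus, it can appear diffuse after direct fixation, yet show a Golgi pool when the cytosol is extracted first. The evidence is qualitative and laboratories disagree, so prepare Rab18 cells both ways.

For extraction, wash unfixed cells twice in chilled acetate buffer and apply 40 µg/mL digitonin for 5 minutes on ice. Follow with a wash, 5 minutes in fivefold buffer and a further wash, then fix in 4% paraformaldehyde for 15 minutes. Verify that soluble GFP escapes, that the markers retain their form and that untransfected cells are unstained. Adopt extraction if it reveals membranes that direct fixation leaves unresolved.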